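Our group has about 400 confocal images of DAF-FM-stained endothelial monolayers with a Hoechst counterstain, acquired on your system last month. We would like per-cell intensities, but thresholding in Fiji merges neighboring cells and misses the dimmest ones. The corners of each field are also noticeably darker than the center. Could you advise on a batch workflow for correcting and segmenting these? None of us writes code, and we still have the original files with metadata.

I'd use CellProfiler, which is free, needs no code and reads most original confocal formats. The key is to find the nuclei first and grow each cell outward from them, so that dim cells are still counted.

Assign the channels in NamesAndTypes, using the same projection throughout if you have stacks. Correct the dark corners with CorrectIlluminationCalculate and CorrectIlluminationApply, building one heavily smoothed function per channel from all images sharing the same optics and zoom, then dividing by it. Per-image correction can erase real differences. A uniform dye reference imaged with your settings is better if the cells cover the fields unevenly.

Next, run IdentifyPrimaryObjects on Hoechst, starting with diameters equivalent to about 8 to 25 µm, converted to pixels. Use IdentifySecondaryObjects with Distance-N to expand each nucleus by 3 to 5 µm, which samples every cell regardless of brightness. Exclude cells touching the border, then add MeasureObjectIntensity and ExportToSpreadsheet. Report background-subtracted mean intensity from the corrected, unenhanced DAF-FM channel.

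If you need true cell outlines, try Propagation instead, or Cellpose through its graphical interface, although both struggle where boundaries are invisible.

Tune the pipeline on about ten images, including the dimmest, and save outline overlays for checking. Before pooling, confirm in the metadata that laser power, gain and pinhole match. For statistics, treat independent experiments as your replicates.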